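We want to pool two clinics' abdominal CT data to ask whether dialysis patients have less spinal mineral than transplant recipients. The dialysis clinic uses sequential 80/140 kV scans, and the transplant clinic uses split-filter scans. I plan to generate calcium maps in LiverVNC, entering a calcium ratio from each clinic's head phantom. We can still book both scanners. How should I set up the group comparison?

Make the measurements comparable first, because acquisition and patient group coincide. LiverVNC resizes your ratio as though it belonged to iodine, which overshoots for calcium. Expect sequential abdominal values about a fifth too low, with calcium left in the virtual non-contrast images. That alone could mimic bone loss in dialysis. Split-filter values can hit either end of the HU scale, so no shared scaling factor will rescue the comparison.

At each clinic, scan several calcium concentrations and a blank in at least two phantom sizes covering your patients. Take the slope of low-energy against high-energy HU as the ratio. It may increase with diameter at the sequential clinic and decrease at the other. Evidence across scanners is thin, so rely on your own slopes.

Switch off the iodine beam-hardening correction, enter size-matched ratios, and select basis materials that match the background. Calibrate enhancement against concentration for every clinic and size, and confirm that subtracted inserts resemble the blank.

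Then compare calibrated concentrations, adjusting for age, sex and body size, and acknowledge that clinic remains confounded with group.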